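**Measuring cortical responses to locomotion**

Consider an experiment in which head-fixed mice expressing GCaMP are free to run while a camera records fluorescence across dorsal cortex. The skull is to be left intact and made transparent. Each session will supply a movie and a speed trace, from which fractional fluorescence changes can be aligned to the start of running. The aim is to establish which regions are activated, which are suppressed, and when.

These traces cannot be read as pure calcium. In this preparation, calcium-insensitive GFP itself brightens rapidly at running onset and then dims slowly, most likely because light absorption by blood changes. A direct reading can therefore exaggerate early activation and show suppression where none exists. The artifact's share of a GCaMP response is not established and must be measured on each setup.

1. Where possible, replace the dorsal skull with glass. This largely removes the fast component, so a large, fast GCaMP rise is then mainly calcium. Expect the slow decline with either preparation.
2. Include two or three GFP-only mice from the outset. Match their preparation, expression pattern, optics and running behavior to the GCaMP group, and repeat any drug treatment in them, since drugs can alter the artifact.
3. Process both groups identically, using the same onset definition, baseline, regions and correction.
4. Plot running-onset averages for each region before and after correction. Do this even with a 405 nm reference, which may leave the artifact behind, although evidence of that failure is thin.
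5. Compare the groups both early and late. This is the decisive step, because a convincing initial peak says nothing about the decline that follows it.

If corrected GFP traces are flat or much smaller than the GCaMP response in both periods, keep the existing method. If they are comparable in either period, withhold claims about that period from fluorescence alone. The first correction to try is then one calibrated on GFP data and tested on GFP mice left out of the calibration. Simply subtracting one group average from the other gives only an approximation, because brightness and background differ. Two-photon imaging of cell bodies or electrode recordings can confirm a key finding.

Report a calcium response for those regions and periods in which the GCaMP change clearly exceeds that of the matched GFP mice.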